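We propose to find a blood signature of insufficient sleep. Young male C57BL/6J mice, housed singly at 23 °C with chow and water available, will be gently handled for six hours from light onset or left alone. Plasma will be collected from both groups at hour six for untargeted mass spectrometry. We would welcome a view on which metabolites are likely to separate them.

The design equalises the food on offer while leaving consumption and expenditure to the animals. An intervention that alters activity can shift either, so groups with identical supplies may finish in different nutritional states.

Here, handled mice may eat no extra and lose about 5% of their weight, in which case I would suspect a fasting signature, with more ketones and free fatty acids. Alternatively, intake can more than double, which could give the signature of a recent meal. Either might be published as a marker of sleep loss. Laboratories get mixed results, so the direction has to be established locally.

Please first measure intake, allowing for spillage, and compare each mouse's final weight with its own mean at the same hour on two baseline days. If intake rises, match it or withhold food from both groups, and still examine weight, since extra eating doesn't exclude a deficit. If weight falls, pair-feeding is insufficient. Add undisturbed mice fasted for the same six hours, confirming that they sleep and lose comparable weight, and bleed everyone without refeeding. This control still needs validation, but the best candidates will be metabolites that distinguish handled mice from both sleeping groups.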